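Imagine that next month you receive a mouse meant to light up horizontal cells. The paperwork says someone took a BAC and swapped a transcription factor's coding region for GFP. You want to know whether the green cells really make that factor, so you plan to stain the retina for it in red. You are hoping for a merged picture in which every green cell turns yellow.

Now ask what the red antibody might be seeing. That swap can leave a little of the original protein attached to GFP. If the antibody recognizes the fusion, you get yellow in the right cells and yellow in the wrong ones. We know this happens in the Lhx4::EGFP mouse with one LHX4 antibody, so you had better check yours.

Put one primer in the 5′ untranslated region and one in GFP, amplify, and read the sequence. Are native residues left in frame, and were they in the immunogen? Then stain a transgenic retina alongside a nontransgenic one, with no anti-GFP, and see whether the patterns match.

What if you need to start today? Take an independent horizontal cell marker, allowing for anything else it labels. In nontransgenics, ask what share of factor-positive cells have the marker, and what share of marker-positive cells have the factor. Repeat with GFP in age-matched transgenics, and compare at two ages or more. That tests populations, never single cells. Use it until you have shown that your red antibody ignores the reporter.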